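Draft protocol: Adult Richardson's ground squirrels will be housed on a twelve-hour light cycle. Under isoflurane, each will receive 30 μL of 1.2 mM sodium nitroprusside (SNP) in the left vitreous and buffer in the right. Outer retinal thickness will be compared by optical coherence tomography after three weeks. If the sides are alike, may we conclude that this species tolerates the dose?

Comments: No control here comes from an unexposed individual. An injury common to test and reference cancels out, so two thinned retinas could pass as evidence of tolerance.

In 13-lined ground squirrels, this dose can damage the opposite, vehicle-injected eye, for unknown reasons. The evidence is thin, and in your species this is only a suspicion, but symmetry alone cannot support your conclusion. These changes should settle it:

1. Randomize some animals to buffer in both eyes, balancing age and season.
2. Take registered volume scans of every eye before injection and on days 14 and 21.
3. Calculate each eye's loss as 1 − follow-up thickness/baseline thickness.
4. Subtract mean loss in buffer-only animals from that in SNP eyes, counting each animal once.
5. Repeat for the fellow eyes, grading masked and reporting how many have lesions.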